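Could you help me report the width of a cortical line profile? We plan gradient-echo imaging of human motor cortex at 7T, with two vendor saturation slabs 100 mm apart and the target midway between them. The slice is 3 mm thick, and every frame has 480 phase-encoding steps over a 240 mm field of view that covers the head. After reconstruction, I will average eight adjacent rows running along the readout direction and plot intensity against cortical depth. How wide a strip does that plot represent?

Multiply the number of rows you average by the pixel size in the phase-encoding direction. Your pixel size is 240 mm divided by 480, or 0.5 mm, so eight rows make a strip 4 mm wide.

Width becomes harder to establish when phase encoding is switched off and saturation alone defines the line. In human gradient-echo line scanning at 7T, two vendor slabs leave a line wider than their nominal gap, and everything that survives across the slice is summed into the readout.

You phase-encode every frame over the whole head. Any signal that survives near or under a slab is therefore assigned to its own position, outside the rows you select. Your slabs play no part in defining the strip, and the ordinary pixel calculation applies.

Choose the eight rows where the readout crosses the cortex at a right angle, average them at each readout position, and plot the result against depth. Report a strip 4 mm wide in a 3 mm slice, sampled at 0.5 mm across its width.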